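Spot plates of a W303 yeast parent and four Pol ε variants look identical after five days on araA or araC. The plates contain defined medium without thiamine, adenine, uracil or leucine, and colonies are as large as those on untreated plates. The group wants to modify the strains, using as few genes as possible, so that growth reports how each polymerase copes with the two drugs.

Growth differences require a drug to enter, become a triphosphate and reach the polymerase. On this medium, native entry suffices, but the first phosphorylation is inefficient. Added genes should therefore supply that reaction.

Known substrate preferences determine which genes to use. Deoxycytidine kinase (DCK) activates araC well but araA poorly, so the familiar transporter-plus-kinase design risks leaving araA largely inactive. Human adenosine kinase (ADK) should fill that gap.

It follows that you should integrate **human ADK and human DCK**, omit the transporter, keep this medium and titrate each drug again.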